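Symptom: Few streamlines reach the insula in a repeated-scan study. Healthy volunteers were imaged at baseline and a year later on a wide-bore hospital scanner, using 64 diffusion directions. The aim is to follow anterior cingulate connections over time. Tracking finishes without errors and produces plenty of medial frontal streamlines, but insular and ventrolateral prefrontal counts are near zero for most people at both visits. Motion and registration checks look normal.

**Likely cause:** These routes cross the cingulum, forceps minor and anterior thalamic radiation. Those bundles dominate the fiber orientation distributions (FODs) and divert streamlines at every visit, even with probabilistic tracking.

**Diagnosis:** Inspect the unmodified FODs between seed and targets. Proceed if they point mainly anterior–posteriorly.

**Fix:**

1. On a template, find the coronal slice at the cingulate sulcus's anterior tip. Draw a horizontal line from the top of the orbitofrontal cortex to the cingulate surface. Build a square above it, extend it equally forward and backward into a cube, and keep the white matter. Avoid the poorly aligned gray–white boundary.
2. Align participants' voxels and orientations, and sample the FODs along a few hundred shared directions.
3. Using one scan per person, calculate the across-participant standard deviation of amplitude, SD(v,d), for each voxel v and direction d.
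4. Inside the region in each scan's native space, calculate F′(v,d) = F(v,d)/SD(v,d). This division does the real work, giving weak but consistent orientations more influence.
5. Consider flooring near-zero deviations and restoring each voxel's original total amplitude to keep cutoffs meaningful. Both safeguards are sensible but untested. For MRtrix, refit spherical harmonics afterward.
6. Repeat anatomically constrained tracking with unchanged settings. Take densities from probabilistic tracking. Inspect trajectories deterministically, because probabilistic streamlines often stop in gray matter beside the narrow extreme capsule.

**Verification:** Probability should shift toward medial–lateral directions. Routes should match tracer anatomy, crossing to the ventrolateral cortex and turning backward through the extreme capsule to the insula. Gains should concentrate in those targets, though dorsolateral connections may also rise. Uniform gains suggest flattened FODs. Check stability across floors and cohort halves.

**Limits:** Support is thin and lacks human ground truth. Multi-tissue deconvolution or higher b-values may change both the problem and the benefit, so report corrected and uncorrected results.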